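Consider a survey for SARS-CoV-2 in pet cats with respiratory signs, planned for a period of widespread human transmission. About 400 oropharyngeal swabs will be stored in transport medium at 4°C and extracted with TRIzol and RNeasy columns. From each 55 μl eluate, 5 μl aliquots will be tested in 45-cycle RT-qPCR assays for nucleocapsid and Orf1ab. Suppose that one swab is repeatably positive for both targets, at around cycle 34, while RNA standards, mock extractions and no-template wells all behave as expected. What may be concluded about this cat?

A signal at cycle 34 represents roughly tens of copies per reaction, depending on your standard curve. Each aliquot is one eleventh of the eluate, so you recovered perhaps hundreds of copies, with more on the original swab. That is little enough to warrant asking where it came from.

The handling mostly works against detection. Transport medium dilutes the sample, storage at 4°C allows some decay, TRIzol separation and columns lose RNA, and residual phenol or ethanol inhibits amplification. None creates two specific viral sequences, and feline coronavirus is too divergent to be expected to trigger both assays. Carryover from standards or amplicons is unlikely with clean blanks and about 400 negative swabs. Repeating from one eluate cannot exclude a single contamination event, though, so re-extracting the remaining medium is worthwhile.

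The cat could also have licked its owner's virus from its fur, or an infected person could have contaminated the swab at collection. Laboratory blanks would miss both. However, passive RNA would have to arrive shortly before sampling, in enough quantity to survive saliva, swallowing and all the losses above. Cats are readily infected and replicate this virus in the upper airway, where a single swab often catches the low tail of shedding. Passive carriage is therefore possible but less likely than infection, and a late cycle alone doesn't distinguish them.

You can conclude that the swab contained SARS-CoV-2 RNA and that the cat was probably infected, most likely by a person in its household. Report it as a PCR-positive probable infection, and seek serum about three to four weeks later for neutralising antibodies as confirmation, with sequencing if enough RNA remains. The result does not show that the cat was infectious or that this virus caused its signs, for which feline herpesvirus and calicivirus remain common explanations.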